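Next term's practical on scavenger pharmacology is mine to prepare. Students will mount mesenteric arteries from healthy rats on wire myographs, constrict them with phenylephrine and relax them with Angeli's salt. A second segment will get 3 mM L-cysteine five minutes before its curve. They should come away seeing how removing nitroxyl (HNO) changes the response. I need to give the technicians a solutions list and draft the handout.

The line that matters most on my list is the Krebs recipe. If it has no metal chelator, these healthy arteries will relax well to Angeli's salt, but cysteine won't inhibit the response, despite going in just five minutes earlier. The class would conclude that a known HNO donor works without HNO. Including EDTA restores the inhibition. Trace metals are the likely culprit, and I'll present that as a probable explanation.

So EDTA goes into every bottle of Krebs. The required concentration isn't established, and I'll start from the roughly 26 µM customary in artery buffers.

Next I'll rehearse with the class buffer and the same kind of rats, recording complete Angeli's salt curves with and without 3 mM cysteine. Spare tissue from a diabetes project won't do, because cysteine inhibits the response in diabetic arteries even without EDTA and could falsely reassure me. If my rehearsal curve neither moves right nor tops out lower, the assay is missing the donor, and I'll revisit the EDTA concentration and check again.

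On the day, each pair will constrict both segments, one with cysteine and one without, and cover the whole concentration range. A single high dose could hide a shift. They will express relaxation as a percentage of the starting constriction, then estimate pEC50 and the maximum.

The marking scheme will accept a fall in either value as inhibition, with no target size for the change. The model answer will say that inhibition supports HNO involvement. To show why that isn't proof, I'll mention that cysteine also inhibits sulfide donors in these vessels, even in EDTA.

For discussion, I'll ask what overlapping curves for an unknown drug would mean in chelator-free buffer with no positive control. The answer I want is "inconclusive". The technicians get the recipe with EDTA today, and I'll book a myograph for the rehearsal.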